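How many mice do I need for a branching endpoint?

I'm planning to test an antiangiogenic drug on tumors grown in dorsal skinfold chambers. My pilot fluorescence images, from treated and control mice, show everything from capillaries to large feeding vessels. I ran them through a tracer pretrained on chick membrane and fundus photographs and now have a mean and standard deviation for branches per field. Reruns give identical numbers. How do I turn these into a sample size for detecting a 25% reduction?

Your numbers arise when the model labels vessel pixels, reduces them to centerlines and counts where those lines meet. In chamber fluorescence images, it can turn one very thick vessel into a web and put several markers on one fork. Counts can reach roughly ten times a person's while length agrees and the overlay looks good. Your mean and standard deviation might therefore largely reflect how many feeding vessels each field contains. Identical reruns show only that the software is deterministic.

Check the counts before calculating anything:

1. Define which vessels qualify, particularly capillaries.
2. In both groups, choose regions containing the widest vessels and a fine-vessel region for comparison. Have one person mark junctions without seeing the overlay.
3. Most importantly, follow each wide vessel on the enlarged overlay. It should carry one centerline. Loops, parallel lines and bridges inside it are false.
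4. Confirm that each real fork has one marker.
5. Look for traced artifacts, then missed branches.
6. Record those four kinds of error separately.
7. For matching regions, calculate automated/manual and plot manual minus automated against their mean, once for branches and once for length. A downward slope means the excess grows with the count, so subtracting a constant cannot help.

A ratio that is stable across groups may permit relative comparisons, but a drug that narrows vessels could appear to reduce branching. If false junctions are frequent or unequal between groups, trace manually at about twelve minutes per image, retrain, or adopt length after validating it. Don't simply divide by ten. Evidence for that figure is slim, and differing capillary rules may explain part of it.

Then average the trustworthy counts within each mouse. For 80% power at a two-sided 5% level, you need approximately 16 × (SD/Δ)² mice per group, where SD is the between-mouse standard deviation and Δ is 0.25 times the control mean.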